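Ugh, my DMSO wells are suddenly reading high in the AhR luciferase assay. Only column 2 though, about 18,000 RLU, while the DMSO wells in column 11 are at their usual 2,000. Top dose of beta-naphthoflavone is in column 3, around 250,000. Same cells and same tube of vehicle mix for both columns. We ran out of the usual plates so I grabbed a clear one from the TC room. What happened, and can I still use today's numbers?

The clear plate is almost certainly letting light from column 3 spill into column 2. The extra 16,000 RLU is about 6% of the neighbouring signal, which is believable for clear plastic. Carryover of beta-naphthoflavone is the less likely alternative.

If the plate is still glowing, remove the contents of column 3 and reread, comparing column 2 with column 11. If they now match, it was crosstalk. You can also move lysate from both columns into well-separated wells of another plate. If column 2 stays high, suspect carryover, and dose vehicle first with fresh tips next time.

Today's numbers are good for a rough look. Drop column 2 and normalise to column 11, provided its neighbours are dim, which gives about 125-fold induction at the top dose. Light will have leaked throughout the plate, though, so weak wells beside bright ones are inflated. I'd repeat before reporting an EC50 or any small effect.

Use opaque white plates for the repeat. If you can only borrow non-sterile ones, grow and lyse the cells in clear plates, then transfer equal volumes for reading. Black plates also work, with lower counts. If you're stuck with clear, leave an empty column or two between groups and keep the vehicle far from the top doses.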